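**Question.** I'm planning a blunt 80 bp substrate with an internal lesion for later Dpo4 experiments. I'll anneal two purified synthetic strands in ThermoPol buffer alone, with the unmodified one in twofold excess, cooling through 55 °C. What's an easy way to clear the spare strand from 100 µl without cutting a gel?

**Best answer.** Digestion means a warm wait, which gives any enzymes already in a sample time to alter it. Thawed brain, for instance, digests itself during warm staining.

After Dpo4 lesion bypass, that kind of wait is risky: at 37 °C the polymerase can extend spare primers into exonuclease-resistant dimers, so you would first remove it and the dNTPs. But you're only annealing synthetic strands. Your tube contains neither polymerase nor nucleotides, so nothing can be extended.

Just add 0.5 µl of Thermolabile Exonuclease I to the cooled mixture. Give it 4 minutes at 37 °C, inactivate it for 1 minute at 80 °C, let it cool slowly, and recover the duplex on a column rated for short DNA.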